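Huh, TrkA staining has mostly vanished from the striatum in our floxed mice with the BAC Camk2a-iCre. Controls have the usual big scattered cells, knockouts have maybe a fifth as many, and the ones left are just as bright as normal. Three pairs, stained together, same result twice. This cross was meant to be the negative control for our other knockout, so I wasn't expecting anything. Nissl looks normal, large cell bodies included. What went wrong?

Most likely the Cre is recombining in striatal cholinergic interneurons, your big scattered cells. Camk2a drivers are often assumed to spare these cells, but the BAC iCre line recombines in roughly 80% of them, and even weak or transient Cre expression deletes permanently. Assuming TrkA is the floxed gene, that would give exactly this picture, with the escapers staining normally.

Co-stain spare sections for TrkA and ChAT, and count at matched levels. Normal ChAT cell numbers, mostly lacking TrkA, would fit deletion in surviving cells. If ChAT is down too, try VAChT before concluding that they died, since TrkA signaling supports cholinergic markers. Both can fade, but your Nissl already argues against major cell loss.

To confirm deletion, use BaseScope against the floxed exon alongside a cholinergic marker. An Ai14 cross stained for ChAT is a good fallback, although reporters can recombine more or less readily than your allele. If the interneurons prove unrecombined, consider an indirect effect from neighboring neurons, and stain Cre-only mice to exclude a transgene effect.

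Don't use this cross as a negative control for cholinergic deletion. Use the other knockout's Cre-negative floxed littermates, plus Cre-only animals. Check the medial septum, diagonal band and nucleus basalis in your existing sections too, because TrkA loss there would also affect your comparison.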